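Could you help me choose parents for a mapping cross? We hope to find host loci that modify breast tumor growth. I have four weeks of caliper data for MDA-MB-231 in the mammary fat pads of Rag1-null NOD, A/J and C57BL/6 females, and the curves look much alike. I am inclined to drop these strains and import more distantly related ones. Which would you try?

Compare your existing strains in both flank and fat pad before importing anything. Backgrounds that look identical in the fat pad can separate subcutaneously, so you may already own suitable parents. Keep the fat pad arm, because some stromal gene effects appear only there. The evidence is narrow, so verify this in your colony.

Randomize age-matched females to site within strain, at one dose. Test the strain-by-site interaction on log volume. Choose parents that differ clearly, probably NOD and C57BL/6, and phenotype their offspring at the site where they differ. Your present null describes only the fat pad.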